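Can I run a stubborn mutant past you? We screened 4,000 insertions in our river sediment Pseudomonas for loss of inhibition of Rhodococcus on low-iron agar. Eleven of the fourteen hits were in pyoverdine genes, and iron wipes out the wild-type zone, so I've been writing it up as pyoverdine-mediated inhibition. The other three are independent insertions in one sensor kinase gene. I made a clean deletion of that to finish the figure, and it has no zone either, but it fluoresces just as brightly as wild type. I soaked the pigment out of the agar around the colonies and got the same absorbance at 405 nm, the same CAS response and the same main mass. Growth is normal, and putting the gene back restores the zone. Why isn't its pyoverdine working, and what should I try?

Its pyoverdine is probably working fine. My best bet is that the zone needs a second compound controlled by your kinase, so check whether the gene is gacS or a relative. Iron could abolish the zone by repressing that compound, and your pyoverdine mutants could lose it through altered iron supply or signalling. Alternatively, the two act together, with iron starvation sensitising Rhodococcus. Altered pyoverdine is unlikely given the matching mass and CAS response.

The quickest test is to extract agar from wild type, the kinase deletion and a pyoverdine mutant with acidified ethyl acetate, alongside uninoculated agar. Assay the dried organic and neutralised aqueous fractions separately and combined, at equal plate equivalents. Activity in only the wild-type organic fraction points to a second compound, while activity only on mixing suggests cooperation. If it stays aqueous, separate it on C18 and see whether it parts from the fluorescence.

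Meanwhile, grow the kinase and pyoverdine mutants side by side, and feed the latter purified pyoverdine from each producer, with pigment-only controls. Rescue by both preparations would show that the deletion's pigment works.

Then compare active fractions with their mutant counterparts by LC-MS. If nothing extracts, try RNA-seq, since 4,000 insertions could easily miss a small cluster. For now, write that inhibition requires pyoverdine genes, but pyoverdine production appears insufficient.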